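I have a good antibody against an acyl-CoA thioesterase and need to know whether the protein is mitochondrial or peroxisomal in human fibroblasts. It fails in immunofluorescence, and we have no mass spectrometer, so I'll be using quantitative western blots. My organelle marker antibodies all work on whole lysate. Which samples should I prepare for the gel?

Homogenise gently in isotonic sucrose, clear at 200 × g, and load nine pellets from spins climbing to 120,000 × g, plus the final supernatant. Compare your enzyme's proportions across all lanes with markers. No lane needs to be pure, as these organelles can sediment quite differently, probably owing to size.

Equilibrium 8–18% iodixanol may discriminate less well, although heavier gradients after pelleting cleanly resolve mouse liver's denser peroxisomes. Laboratories disagree, and my preference rests on one human line, so confirm that your markers separate. Include pelleting's hardest cases: peroxisome/endoplasmic reticulum (ER), lysosome/mitochondrion and ER/plasma membrane.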